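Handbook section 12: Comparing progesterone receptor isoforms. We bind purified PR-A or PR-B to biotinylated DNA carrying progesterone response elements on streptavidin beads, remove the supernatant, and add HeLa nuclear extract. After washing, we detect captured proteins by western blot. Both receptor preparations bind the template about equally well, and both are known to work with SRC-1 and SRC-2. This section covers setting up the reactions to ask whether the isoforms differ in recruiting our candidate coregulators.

Choose each isoform's input separately, by titrating its recruitment of a known coactivator through the complete pulldown. Equal or saturating loads assume that more receptor captures more coactivator. Recovery can instead peak and fall, making an overloaded strong recruiter look weak.

1. Fix the DNA, extract, volume, incubation and washes, because the best input may shift if these change.
2. Run each isoform in twofold steps from about 0.06 to 4 µg, with agonist. Include a no-receptor reaction to measure background. Keep the low inputs, since recovery can decline below the DNA's calculated capacity, even with unbound receptor removed.
3. Blot for SRC-1 as the benchmark, so that the candidates do not determine their own test conditions. Also blot for SRC-2, for retained PR using a shared epitope, and for a protein that binds the DNA beads independently of PR to check loading.
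4. Take each isoform's lowest input giving near-maximal SRC-1 above background. Extend the series if the best signal lies at either end. Accept unequal amounts, because isoforms that bind DNA alike can have optima several-fold apart.
5. Confirm that SRC-2 also recovers well there, so that the choice does not rest on one protein.
6. Compare the isoforms at their own optima on one gel, in three independent pulldowns. Report absolute recovery and (coregulator signal − no-receptor signal) / PR retained after the final wash. Use retained PR because much of the input can be lost. This ratio does not measure affinity.
7. Check differences at neighboring inputs and by chromatin immunoprecipitation, because the ratio can itself depend on dose. If you need matched occupancy, match where neither isoform is past its peak.

Evidence for the decline is narrow, and PR may not show it. Released receptor might hold coactivators in solution, but that explanation is untested. Titrate again for each new factor, template or extract.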